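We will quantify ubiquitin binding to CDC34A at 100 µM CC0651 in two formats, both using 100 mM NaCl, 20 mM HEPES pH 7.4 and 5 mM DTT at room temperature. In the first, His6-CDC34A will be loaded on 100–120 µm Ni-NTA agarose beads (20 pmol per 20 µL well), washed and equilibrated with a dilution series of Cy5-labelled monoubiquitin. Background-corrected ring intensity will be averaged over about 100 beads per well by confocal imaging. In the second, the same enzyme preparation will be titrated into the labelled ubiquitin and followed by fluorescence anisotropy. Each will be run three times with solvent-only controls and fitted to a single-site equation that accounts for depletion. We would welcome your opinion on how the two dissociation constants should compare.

The main consideration is whether immobilisation alters the affinity being measured. Concentrating an enzyme on beads can tighten apparent binding if the ligand bridges neighbouring molecules, but monoubiquitin binds one site on one enzyme, so there is no avidity. Local rebinding may slow escape from a bead, but it does not shift the equilibrium. The enzyme amounts to at most 1 µM across the well, and the fit already accounts for depletion.

Tethering could also matter if it obstructed the binding surface. A terminal His6 tag on highly hydrated agarose is unlikely to do so, and an inaccessible fraction would mainly lower the maximum signal. Both formats share the enzyme preparation, labelled ubiquitin, buffer and temperature, and CC0651 is in large excess over the bead-bound enzyme.

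The two dissociation constants should therefore agree within experimental error, roughly a factor of two, with each describing ubiquitin binding to CDC34A at 100 µM CC0651. The bead value can reasonably be taken as an estimate of the affinity in solution.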